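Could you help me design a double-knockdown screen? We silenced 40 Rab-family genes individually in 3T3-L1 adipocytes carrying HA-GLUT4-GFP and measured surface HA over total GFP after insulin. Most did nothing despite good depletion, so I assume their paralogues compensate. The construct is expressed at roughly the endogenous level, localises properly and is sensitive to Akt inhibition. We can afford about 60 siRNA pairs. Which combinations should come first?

Tagged GLUT4 can look normal in all those respects while largely missing knockdown effects on the native protein. Even matched expression doubles total GLUT4. Your negatives may therefore need no explanation by redundancy, and I would settle that before buying pairs.

1. Transfect differentiated parental and reporter cells in parallel against about ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45, alongside non-targeting controls. Confirm similar depletion. Don't depend on Akt1/2 or Tbc1d4, whose knockdowns can behave unexpectedly.
2. Apply zero, 0.5–1 nM and 100 nM insulin for 20 minutes in bicarbonate-buffered medium. HEPES alone weakens sensitivity and reproducibility.
3. Stain parental cells with the conformation-sensitive surface GLUT4 antibody LM048, live, cold and without glucose, then fix. Expect about a fivefold insulin response, and check that GLUT4 siRNA lowers staining.
4. Label surface HA in the reporter cells and surface transferrin receptor (TfR) in both lines. Measure total GLUT4 too, and inspect it separately, because protein loss can cancel out of your ratio.
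5. Divide each knockdown signal by its non-targeting signal for the same line, cargo and dose. Across knockdowns, fit reporter-line response = intercept + slope × parental response.
6. Trust the reporter if its slope approaches one and replicate noise explains the scatter. A flat GLUT4 slope beside a TfR slope near one implicates the reporter, and rescaling cannot rescue such poor agreement. Two flat slopes mean you should check transfection and noise.
7. Most importantly, retest your priority Rabs singly on endogenous GLUT4 in parental cells. Any that score there are hits already. Build your pairs from well-depleted paralogues that remain negative, and use parental cells if the reporter failed.

Direct evidence for this problem is limited to one construct in one cell model, and its cause is unresolved. This comparison will tell you whether your line shares it.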